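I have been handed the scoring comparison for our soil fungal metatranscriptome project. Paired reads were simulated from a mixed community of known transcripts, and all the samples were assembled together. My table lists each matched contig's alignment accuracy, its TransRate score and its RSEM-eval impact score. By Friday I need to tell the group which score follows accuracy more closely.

These scores come from sharing reads among competing contigs, so an accurate fragment inside a longer contig can lose every read and score bottom. My accuracy column ignores redundancy, which means a pile of such fragments could decide the winner. I will flag TransRate's minimum and impact scores at or below zero, checking read counts and containment. Then I will calculate both Spearman correlations twice, first on everything and then without rows flagged by either tool. The group gets both versions, and I will name a winner only if they agree.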